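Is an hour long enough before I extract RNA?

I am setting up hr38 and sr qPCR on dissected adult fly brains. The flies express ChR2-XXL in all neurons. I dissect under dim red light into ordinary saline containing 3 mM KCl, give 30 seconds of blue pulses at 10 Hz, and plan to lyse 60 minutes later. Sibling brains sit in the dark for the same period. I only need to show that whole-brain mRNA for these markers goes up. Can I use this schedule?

Yes, lyse at 60 minutes.

An hour is too short when high potassium is the stimulus. Dissected fly brains in 85–90 mM KCl induce activity genes slowly, showing weak markers and mostly stress genes at that point, so they need about 90 minutes. Your 3 mM KCl is just a normal saline ingredient, and your neurons are being fired through ChR2-XXL. The usual hour suits optogenetic firing even in isolated brains, so dissection gives you no reason to wait longer.

Keep your dark siblings as the main comparison, since they experience the same time in the dish. Add some freshly dissected brains to see what incubation alone does, and collect several independent pools per condition.

For each pool, subtract the Ct of a stable reference gene from the marker's Ct. Then subtract the mean of that value in the dark controls to obtain ΔΔCt, and report 2^(−ΔΔCt), provided your primers are close to fully efficient. Treat hr38 as the main readout and sr as support, and judge both shifts against the scatter between pools.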